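An assay that demands something beyond the property under study misses whatever cannot meet the demand. Screening drugs against the parasite Theileria by the viability of infected leukocytes demands that the host suffer too. Compounds that reduce the parasite but spare host growth, possibly because enough parasites remain, are scored as inactive.

Saturation-transfer NMR, which maps where a sugar chain touches a protein, demands narrow spectral lines. An important contact can disappear when its lines broaden, probably as the sugar moves on and off the protein.

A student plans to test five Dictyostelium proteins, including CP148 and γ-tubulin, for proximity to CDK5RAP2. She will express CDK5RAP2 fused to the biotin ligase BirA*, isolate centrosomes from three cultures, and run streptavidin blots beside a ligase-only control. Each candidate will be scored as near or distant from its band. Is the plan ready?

Her scoring treats silence as a negative, although the signal has an added demand that real positives may fail. Candidates must accept biotin, as hosts had to falter and lines had to stay narrow. Her list of neighbors is therefore liable to be too short.

In BioID, poor acceptance can defeat even the closest proximity. Dictyostelium γ-tubulin is barely marked by tagged CDK5RAP2, and only weakly by its own attached ligase, which marks CDK5RAP2 and CP148 heavily. The plan needs another stage. Record as unresolved any blank candidates and also CP148, whose band is masked by the similarly sized fusion, then confirm their presence with antibodies and move the ligase onto each. One that labels CDK5RAP2 strongly but itself faintly is probably a neighbor and a poor substrate. One that is negative in both directions stays unresolved.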